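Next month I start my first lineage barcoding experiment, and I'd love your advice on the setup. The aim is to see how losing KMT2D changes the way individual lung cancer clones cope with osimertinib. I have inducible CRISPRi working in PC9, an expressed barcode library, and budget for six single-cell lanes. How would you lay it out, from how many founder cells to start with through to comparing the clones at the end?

I'd barcode one small founder pool, expand it, and only then split it into knockdown and control arms, so each clone is compared with its own siblings.

1. Pilot the knockdown. Validate two KMT2D guides and a nontargeting guide, allowing about seven days of induction for protein and chromatin changes. Confirm that your single-cell chemistry captures the barcode.
2. Transduce your best guide line at an MOI of about 0.1, select, and bottleneck to roughly 1,000 founders. Many more would leave too few sequenced cells per clone, while far fewer would miss rare tolerant clones.
3. Expand for 12 to 13 doublings and freeze backups. Split into induced and uninduced arms, each with three replicate flasks per treatment, keeping at least 200 cells per clone on average in each flask.
4. Induce for a week, then add vehicle or osimertinib, maintaining induction and refreshing every two to three days. A dose of 100 to 300 nM is a reasonable start for persisters.
5. Use the six lanes for both arms at day 0, day 3 and day 14, capturing starting state, early response and persistence. Hash the replicates, aim for 10,000 cells per lane, and make a barcode enrichment library. Mixing both arms across each timepoint's two lanes avoids confounding lane with knockdown.
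6. Measure clone abundance by genomic DNA barcode sequencing, including vehicle flasks and regrowth after washout. Run the second guide and nontargeting line, with and without inducer, through this cheaper assay too.
7. Compare each clone's enrichment in drug over vehicle between arms, using replicate agreement as your noise baseline. This shows whether knockdown helps the same clones survive or recruits new ones. Then link fate to day 0 expression, grouping clones by fate when they have fewer than about ten cells.
8. Run cNMF on both arms together. If knockdown raises a factor with no pathway enrichment and weak coexpression, test it before discarding it, since KMT2D loss might make cells vary without sharing a state. At matched depth, check whether its top cells are unusually dissimilar and its usage tracks expression spread within clones of at least 20 cells, both against factors from shuffled data. Confirm independently before calling it variability, allowing that its genes may differ.

Do a mock 14-day treatment now to count survivors and size the flasks, with separate flasks for each harvest. Running short of viable persisters is the easiest way to waste a lane.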